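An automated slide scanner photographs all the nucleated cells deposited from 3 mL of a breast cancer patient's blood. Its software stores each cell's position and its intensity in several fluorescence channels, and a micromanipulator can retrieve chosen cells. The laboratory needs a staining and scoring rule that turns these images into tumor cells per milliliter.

Fluorescence reports protein present, whatever its source. Leukocyte vesicles can deliver CD45 to tumor cells, so scoring only CD45-negative cells undercounts.

Leukocytes therefore need another label, combining CD3, CD14, CD16, CD19, CD20 and CD56. Among EpCAM-positive cells lacking that label, let A be the CD45-negative count and B the CD45-positive count.

Yet some tumor cells also bear CD3, CD14 or CD16. Review the images of cocktail-positive, EpCAM-positive objects separately, ideally retrieving them for copy-number analysis, and call the verified number C.

The concentration is (A + B + C) / 3 mL. Report each term too.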